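How can a badly impaired protein earn a respectable score?

Some drugs trap topoisomerases on cut DNA. Potency is read at half of each enzyme's own maximum breakage. A variant that yields hardly any breaks can thus show a normal midpoint, because its maximum has fallen too.

In a pull-down, captured protein is often divided by the bait protein recovered on beads. If binding helps bait survive washing, a defective partner gets a smaller divisor and an undeservedly good score.

Both scores rest on a reference that varies with the condition being tested.

Exercise.

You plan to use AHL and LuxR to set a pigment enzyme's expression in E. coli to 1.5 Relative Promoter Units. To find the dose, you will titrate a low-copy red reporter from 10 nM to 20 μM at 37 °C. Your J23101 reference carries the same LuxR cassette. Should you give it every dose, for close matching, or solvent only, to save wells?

Solution. Close matching gives each condition its own divisor, like each enzyme's maximum or each sample's bait. Wherever that divisor drops, the score is too generous. Here it can drop, because LuxR with AHL can repress J23101, by about four-fifths at the highest dose. You would seem to reach 1.5 too early, choose too little AHL and underproduce the enzyme.

Choose solvent only. Unlike recovered bait, this reference can simply be kept away from what disturbs it. Retain its LuxR cassette to match burden. Calculate background-subtracted fluorescence gain per unit time per optical density in exponential growth, and divide every test dose by the same reference value. Add an AHL-treated reference at your chosen dose purely to check for repression.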